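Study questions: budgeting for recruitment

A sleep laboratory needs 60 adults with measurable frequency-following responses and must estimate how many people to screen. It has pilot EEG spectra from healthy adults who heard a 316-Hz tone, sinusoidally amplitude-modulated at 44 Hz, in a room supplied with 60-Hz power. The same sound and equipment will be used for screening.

1. Most people would first divide 60 by the fraction of pilot listeners with a significant 316-Hz peak. Why might that overstate recruitment needs?

The sound also includes sidebands at 316 ± 44 Hz. Some healthy adults have a measurable response only at a sideband, and leaving them out understates the supply of responders.

2. How should the fraction be obtained?

Retain 272 and 316 Hz, rejecting 360 Hz as the sixth mains harmonic. In every spectrum, compare power at both retained frequencies with the mean of 20 nearby bins containing only noise. Count the person when either is more than 4.05 times that mean, which sets each test at 0.025. Divide 60 by the resulting responder fraction, round up, and screen by the same rule.

3. How large a saving should the laboratory expect?

It may be several percent, or nothing. Support comes from very few listeners, whose carrier peaks may simply have been obscured by noise. The laboratory should budget from its own rescored pilot and leave a margin.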